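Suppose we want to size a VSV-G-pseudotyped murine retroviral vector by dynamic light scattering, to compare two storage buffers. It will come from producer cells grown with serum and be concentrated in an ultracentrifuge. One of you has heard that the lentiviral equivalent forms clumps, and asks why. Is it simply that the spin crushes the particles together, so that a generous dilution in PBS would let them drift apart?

The spin cannot be the whole explanation, because serum-grown VSV-G lentiviral vector already clusters in clarified harvest. Virions of roughly 100 nm give a peak near 400-500 nm, and they stay together while serum protein is scarce relative to virus. Plain PBS dilutes both equally, so it leaves the clusters intact. As for the glue, glycans contribute, but whether they belong to VSV-G is unsettled.

All this is known for lentiviral vector, so for our murine relative we let a comparison decide. Size it unfiltered, since a 0.2 µm filter can take about half the capsid protein out of PBS-diluted lentiviral harvest. Dilute two aliquots tenfold in prefiltered, calcium-free PBS below pH 7.4, one plain and one with 10% fetal bovine serum. Promptly read both, with matching blanks, before and after filtration, at fixed attenuation and position.

If the plain aliquot has no large peak, carry on normally. If serum removes a large peak and the signal above the blank survives filtration, count that peak as vector, and compare your storage buffers on unfiltered samples.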